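A high dopamine transporter reading doesn't always mean a healthy brain. When scans are stretched to a template, small-headed people end up with an oversized striatum, the region being scored. Averaging a fixed number of its brightest voxels then samples only the core, inflating the result and possibly hiding disease.

My other reading concerned estimates of how strongly activity spreads between neurons. With slow calcium imaging of a fixed set of cells, the estimate falls when few are recorded, so sparsely sampled animals seem to have different dynamics. In both cases, a side quantity leaks into the score.

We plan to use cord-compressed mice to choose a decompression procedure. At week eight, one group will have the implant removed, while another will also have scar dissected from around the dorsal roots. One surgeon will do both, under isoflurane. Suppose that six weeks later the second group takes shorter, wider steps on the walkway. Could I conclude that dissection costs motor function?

These procedures could differ in something besides strength that shapes a footprint, and any such difference gets booked to strength. My equivalent of head size or cell count is pain from handling sensory roots. If dissection adds it, I might reject the procedure that restores more movement. Unlike voxel counts, though, strides have no correction formula.

So I couldn't conclude that yet. Compressed mice can be more capable and more sensitive at once, walking worse probably because they guard. I'll add fortnightly von Frey and tail flick tests from baseline, including shams. I'll judge capacity at the endpoint by swimming, which takes weight off the paws, and rotarod, withheld until then lest practice become therapy. Only if those are poorer too will I call it motor loss.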